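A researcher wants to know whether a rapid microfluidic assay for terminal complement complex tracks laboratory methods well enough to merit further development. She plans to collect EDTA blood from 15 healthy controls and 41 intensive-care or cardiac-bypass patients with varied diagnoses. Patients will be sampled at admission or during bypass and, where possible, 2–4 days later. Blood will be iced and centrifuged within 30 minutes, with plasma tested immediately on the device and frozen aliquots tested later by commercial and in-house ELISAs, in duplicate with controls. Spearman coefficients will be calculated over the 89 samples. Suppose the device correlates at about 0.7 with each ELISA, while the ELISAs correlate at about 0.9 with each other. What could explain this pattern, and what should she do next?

The agreement between your ELISAs is a useful benchmark, because it shows that these samples span enough of a range to be ranked consistently. A correlation of 0.7 with both then points to variation specific to the device measurement. On a rough independent-error model, each ELISA would correlate about 0.95 with the underlying level and the device about 0.74.

One concern is that your 89 samples come from 56 people, so 33 are repeats. That makes ordinary confidence intervals too narrow, but even treating the repeats as adding nothing would widen them by only about a quarter. To create the correlation, a few extreme patients would have to dominate, which is unlikely with ranks and at most two samples each. The same pairing also applies to the ELISA comparison, so it is a poor explanation for the gap.

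Another is that the device sees fresh plasma while both ELISAs see frozen aliquots. Activation during storage or thawing could make the ELISAs resemble each other, but it would have to vary enough between samples to reorder them substantially. EDTA, ice and prompt spinning strongly limit this. With storage at −80 °C and one cold thaw, it should be small beside the differences between healthy donors and bypass patients.

The likeliest reading is that the device really tracks terminal complement complex but is less precise than the ELISAs, plausibly through chip variation, small-volume handling or weak discrimination at low concentrations. That merits further development, although it does not make the methods interchangeable. Next, run low, middle and high plasma pools across chips and lots, and check dilution linearity and spike recovery. Plot device-to-ELISA ratios against concentration, and retest discordant samples on all three assays from one thawed aliquot. Discrepancies that vary between runs indicate imprecision, while persistent ones suggest interference or different epitope recognition. Bootstrap by person for your intervals.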